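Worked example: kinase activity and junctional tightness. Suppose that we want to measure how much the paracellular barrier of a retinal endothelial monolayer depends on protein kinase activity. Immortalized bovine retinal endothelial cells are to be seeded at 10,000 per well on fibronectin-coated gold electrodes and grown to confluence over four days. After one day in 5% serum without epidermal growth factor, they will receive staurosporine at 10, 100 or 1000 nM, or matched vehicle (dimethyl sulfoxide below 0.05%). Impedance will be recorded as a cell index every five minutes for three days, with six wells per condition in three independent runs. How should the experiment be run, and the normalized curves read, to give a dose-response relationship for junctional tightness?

I first need to ask when cell index can stand for junctional tightness. It reflects junctions, attachment and electrode coverage together, so it works as a barrier measure only while the sheet remains complete and similarly attached.

Staurosporine is very likely to break that condition. It inhibits a broad range of kinases and is a standard inducer of apoptosis. At 1000 nM I expect retraction within the first hour or so and extensive death within hours. At 100 nM I expect substantial death over a day or so, and even 10 nM may alter shape and survival over three days. Because bare electrode passes current so easily, losing a small fraction of the coverage could outweigh any junctional change. Normalizing to pretreatment values or vehicle cannot remove this effect.

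Could I simply read the earliest points? That would reduce the contribution from death, but staurosporine also rapidly disrupts actin and focal adhesions, so even an early fall need not originate at the junctions.

I therefore expect a convincing dose-dependent decline, approaching the cell-free value at the top dose, that mainly measures retraction, detachment and death. The three-day curves cannot give a dose-response relationship for junctional tightness. To pursue that, I would pilot roughly 0.3 to 30 nM over the first few hours, with parallel imaging of coverage, nuclear counts, caspase activation and VE-cadherin or claudin-5. I would fit only doses and times at which the sheet remains intact and alive, and confirm them by tracer flux or by multifrequency impedance that separates junctional resistance from attachment and coverage. If no such window exists, I would change to selective inhibitors of particular kinases, such as ROCK or Src, and keep staurosporine as the cell-death control.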